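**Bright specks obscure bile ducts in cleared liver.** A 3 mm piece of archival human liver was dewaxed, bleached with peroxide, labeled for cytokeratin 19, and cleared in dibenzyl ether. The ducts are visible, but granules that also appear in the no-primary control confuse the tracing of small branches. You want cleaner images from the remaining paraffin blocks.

Quench the remaining blocks between bleaching and immunolabeling. Use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Wash in PBS twice for an hour each, then overnight. The pigment stays dim through weeks of processing. Adding copper after staining, as you would on slides, suppresses the duct signal too, and washing may not restore it.

Results vary between labs, so first image matched treated and untreated pieces, with no-primary controls, at identical settings. The specks should fade while background-subtracted duct intensity holds.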